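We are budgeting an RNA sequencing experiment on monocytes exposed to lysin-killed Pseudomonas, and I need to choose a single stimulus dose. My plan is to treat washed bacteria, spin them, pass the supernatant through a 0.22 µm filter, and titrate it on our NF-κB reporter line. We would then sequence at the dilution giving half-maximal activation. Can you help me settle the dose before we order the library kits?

Titrate and sequence with unfiltered, resuspended lysate. Filtering can erase its NF-κB activity, possibly by catching lysin-bound aggregates, so you could end up sequencing essentially unstimulated cells. Spinning may cost activity too.

Establish sterility by plating 100 µL with residual enzyme neutralized, requiring no colonies after overnight incubation at 37°C. Strengthen the treatment if any appear. Because this loss has not been widely tested, run a matched filtrate beside your titration to check for it, but take the dose from the unfiltered curve, where the monocytes remain viable.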